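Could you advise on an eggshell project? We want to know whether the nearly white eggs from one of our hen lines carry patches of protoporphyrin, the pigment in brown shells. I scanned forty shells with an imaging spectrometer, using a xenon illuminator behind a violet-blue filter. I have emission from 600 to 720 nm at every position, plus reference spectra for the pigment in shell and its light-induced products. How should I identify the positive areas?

Spectra like yours combine pigment emission, shell autofluorescence, and lamp light that passes the filter and bounces off the shell. That last part can dominate and increase toward the red, so the customary falling baseline may hide traces of pigment. Fit your references with nonnegative weights, together with b₀ + b₁(λ − 660)/60, allowing either sign for both terms. Accept a position only when its pigment weight exceeds the 99.99% confidence half-width from its own fit. This approach comes from tissue imaging, so first confirm that a pigment-free shell surface leaves patternless residuals.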